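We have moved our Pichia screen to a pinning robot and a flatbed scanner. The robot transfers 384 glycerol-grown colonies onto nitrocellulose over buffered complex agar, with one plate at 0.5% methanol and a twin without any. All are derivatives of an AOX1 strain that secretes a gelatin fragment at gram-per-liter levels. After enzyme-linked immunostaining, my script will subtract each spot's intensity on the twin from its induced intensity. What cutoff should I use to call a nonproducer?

Each intensity comes from hours of protein capture followed by a stain that saturates. Slight AOX1 derepression after glycerol may therefore make a strong secretor fully dark without methanol, and your subtraction could score excellent producers as zero. Pin empty-vector colonies on every membrane and set the cutoff above their range instead. Incubate the methanol-free twin away from methanol vapor. Support for this effect is limited, so check several clones that are dark on both plates by Western blotting serially diluted supernatants from induced and uninduced cultures of matched density.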